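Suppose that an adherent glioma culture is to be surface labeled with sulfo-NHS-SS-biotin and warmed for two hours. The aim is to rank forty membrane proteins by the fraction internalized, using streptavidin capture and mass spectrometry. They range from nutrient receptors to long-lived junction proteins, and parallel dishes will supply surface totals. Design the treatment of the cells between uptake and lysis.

The design must separate two pools that the detector cannot distinguish, by cancelling one of them. Any failure of cancellation is credited to the other, and the smaller that other pool, the greater the distortion.

Here MesNa does the cancelling, by cleaving exposed biotin. If a fraction f is internalized and a fraction r of surface label survives, the false share of the signal is r(1 − f) / [f + r(1 − f)]. With r at 2%, a receptor with 40% uptake carries about 3% contamination, whereas a junction protein with 2% uptake carries about 50%. Surviving surface label can thus give the slowest proteins an uptake they do not have, even when the culture as a whole is very active.

The value of r cannot be looked up, because laboratories disagree: HeLa figures span under 0.1% to about 2%. Strip three times with fresh, cold 300 mM MesNa at pH 8.6 and quench with iodoacetamide. Obtain r from never-warmed cells and f from warmed cells minus that background, each relative to unstripped cells.

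Where the calculated share is unacceptable, block intact cells for 30 minutes on ice with 25–50 µg/mL free streptavidin. Evidence for this step is limited, so confirm that it removes surface staining only. Wash five times, since excess streptavidin would mask cargo upon lysis. Rank the proteins after subtracting, for each peptide, the area in an identically processed never-warmed control.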